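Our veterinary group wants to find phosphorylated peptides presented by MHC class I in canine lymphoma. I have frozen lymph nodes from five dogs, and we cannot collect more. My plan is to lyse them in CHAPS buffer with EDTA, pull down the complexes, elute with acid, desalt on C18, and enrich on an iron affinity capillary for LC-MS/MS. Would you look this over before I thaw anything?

The most useful change is to replace C18 with a hydrophilic interaction (HILIC) tip. Polar peptides can wash off C18, while detergent and polymers follow the remaining peptides and suppress their ionization. HILIC holds peptides in high acetonitrile while much of that contamination passes through.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂, because co-purified DNA can plug your capillary. Leave out the EDTA, which ties up the magnesium the enzyme needs.

2. After the pulldown, spike the acid eluate with phosphopeptide standards and dry it.

3. Put glass fiber in a pipette tip and pack 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) on top at 350 × g.

4. Make a binding solvent of 90% acetonitrile with 20 mM ammonium formate, pH 3. Pass through 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, then equilibrate twice with binding solvent.

5. Take up the peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, and load. Wash with 100 µL binding solvent.

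6. Collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins. Check a little eluate for polymer ladders, β2-microglobulin, and peptide abundance to judge how much to enrich.

7. Dry the sample, then dry it twice from methanol. In a fume hood, add 80 µL anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This stops carboxylates from binding iron. Longer reactions add side products.

8. Redissolve in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid and load onto Fe-NTA at 0.5 µL/min.

Search with +14.0157 Da on Asp, Glu, and C-termini, and check your standards for recovery and conversion.

The evidence for HILIC is unreplicated and concerns total human HLA peptides, so try both cleanups on your largest node if it can be split.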